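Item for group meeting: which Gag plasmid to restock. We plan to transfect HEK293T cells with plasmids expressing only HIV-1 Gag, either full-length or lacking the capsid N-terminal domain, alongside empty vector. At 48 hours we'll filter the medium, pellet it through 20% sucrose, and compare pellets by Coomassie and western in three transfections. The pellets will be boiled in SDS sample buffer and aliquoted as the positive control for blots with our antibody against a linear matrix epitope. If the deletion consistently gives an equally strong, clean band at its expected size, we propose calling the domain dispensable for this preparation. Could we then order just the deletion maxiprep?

The first thing to settle is whether the deletion should release anything. Membrane targeting comes from myristoylated matrix, assembly depends heavily on the capsid C-terminal domain, SP1 and nucleocapsid, and budding is recruited through p6. All of those remain, so I expect pelletable particles. The missing domain does affect particle shape and is essential for a proper mature core, but neither property survives boiling in SDS.

The sucrose cushion also lets through some extracellular vesicles and serum protein, so a pellet alone would not prove correct assembly. That would matter for a structural claim. Here, Gag carried in a vesicle is just as good an antigen as Gag in a regular particle, and the empty vector lane will identify background bands. Filtration could remove more of the mutant if its particles are larger or clumped, but you are measuring the yield after that step, so any loss will be visible.

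Could the deletion alter what the antibody sees? The epitope is linear and lies in matrix, so denatured protein should present it normally, and your western tests this directly. With no viral protease expressed, both constructs should remain essentially uncleaved. The deletion should run near 40 kDa instead of 55 kDa, which is fine for showing that the antibody and blot worked, although it will not mark the position of full-length Gag or p17.

The comparison therefore tests the very material you will use, in the assay you will use it for, and your wording limits the conclusion to this preparation. If all three transfections give an equally strong, clean band, I am confident that you can call the domain dispensable for that purpose and order just the deletion maxiprep.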